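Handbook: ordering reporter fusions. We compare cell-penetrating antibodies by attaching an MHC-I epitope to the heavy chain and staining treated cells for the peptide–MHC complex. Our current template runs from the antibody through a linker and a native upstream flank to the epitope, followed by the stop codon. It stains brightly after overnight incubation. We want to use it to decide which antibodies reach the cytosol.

1. Add 13–16 native downstream residues before the stop codon. A fusion ending at the epitope's C-terminal anchor can load surface MHC-I from outside, falsely reporting delivery. The tail makes presentation depend on cytosolic cleavage.
2. Avoid tails under seven residues. They block surface loading but can also prevent presentation after uptake, probably through poor proteasomal removal.
3. Screen several lengths, because these numbers rest on one epitope and platform. Keep the strongest construct that is positive after 18 hours at 37 °C and negative after 3 hours at 4 °C, where uptake stops.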